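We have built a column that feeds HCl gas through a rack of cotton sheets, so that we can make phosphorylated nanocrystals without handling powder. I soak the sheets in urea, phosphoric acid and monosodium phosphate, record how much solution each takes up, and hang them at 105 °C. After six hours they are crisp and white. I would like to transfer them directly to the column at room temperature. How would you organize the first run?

Start by reserving the oven for three days. Six hours can dry a sheet, but urea decomposes slowly at 105 °C. Undercured, unwashed cellulose goes black almost as soon as HCl reaches it, and the damage is permanent. Your column offers no protection against this.

Use each sheet's dry weight and solution uptake to calculate its initial dry solids, S, and its urea mass, U. Keep the sheets at 105 °C with ventilation and plot mass/S against time. Wait through both the linear fall and the slower tail from labile products. Remove them when the curve is nearly flat, a little above 1 − U/S. Expect two to three days, although that timing comes from one formulation and thin sheets may differ. Trust the weighings, and accept a faint tan surface.

Let the sheets regain about 6% moisture, then expose an offcut. If it blackens, the others need more curing. Otherwise, run the rack at about 1.1 bar for four hours. Purge, suspend the sheets, neutralize to pH 6.5, wash to below 50 µS/cm and microfluidize.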